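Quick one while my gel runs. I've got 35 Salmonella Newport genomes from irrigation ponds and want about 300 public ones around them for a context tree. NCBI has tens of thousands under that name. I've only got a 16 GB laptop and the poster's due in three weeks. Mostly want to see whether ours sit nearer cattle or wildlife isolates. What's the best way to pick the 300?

Choose mainly by relatedness, and let NCBI Pathogen Detection do the searching. Submit your reads now, find their SNP clusters, and take about 150 nearest neighbours regardless of source. Add roughly 60 cattle and 60 wildlife genomes from the same lineages, plus 30 spanning Newport's diversity. Keep one per cluster, source, place and year so outbreaks don't dominate.

If you can't submit yet, download one assembly per cluster plus the cattle and wildlife isolates, and rank them with Mash (sketch size 10,000), which your laptop can handle.

Run SeqSero2 on your final 300, since NCBI's stored serovars don't always reproduce, and flag any conflicts on the tree.

Use Mashtree for the overview, then Parsnp and IQ-TREE within each lineage, since Newport's lineages are deeply divergent. Check both the host and isolation source fields when sorting. Wildlife is undersampled, so a cattle neighbour only suggests a source, and the poster should show how many of each were available.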